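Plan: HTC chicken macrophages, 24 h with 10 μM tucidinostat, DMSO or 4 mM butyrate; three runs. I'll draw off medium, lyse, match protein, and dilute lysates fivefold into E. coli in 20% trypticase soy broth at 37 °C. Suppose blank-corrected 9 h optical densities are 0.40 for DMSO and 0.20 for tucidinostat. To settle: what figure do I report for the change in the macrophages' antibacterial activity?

The assay measures how well E. coli grows in the presence of macrophage contents. Matching protein means that the comparison is between equal amounts of cell material, and the DMSO lysate supplies the reference for both the solvent and the nutrients that a lysate adds.

No wash is listed, so could leftover tucidinostat be inhibiting the bacteria itself? As a rough estimate, 20 μL of residual medium taken into 200 μL of lysis solution would give 1 μM drug, falling to 0.2 μM after the fivefold dilution. Drug held inside the cells adds some, but their total volume is only a few microliters at most. Even undiluted medium carried straight into the assay would give just 2 μM, or about 0.8 μg/mL.

To halve growth at such levels, tucidinostat would have to be a potent antibiotic. It is a benzamide inhibitor of eukaryotic histone deacetylases, and E. coli has no histones and is protected by an outer membrane and efflux pumps. Carryover is therefore not a credible explanation. The difference can reasonably be assigned to a change in the macrophages, which would fit induction of host defense peptides. Butyrate serves as the positive control and does not enter this calculation.

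Growth relative to vehicle is 0.20/0.40 = 0.50, so the additional inhibition is (0.40 − 0.20)/0.40 × 100 = 50%. I will calculate this within each run and give the mean and standard deviation of the three values, stating the time point because the ratio changes along the growth curve.

The figure to report is 50% inhibition: tucidinostat increased the antibacterial activity of the macrophage lysates, halving E. coli growth, measured by optical density at 9 h, relative to the DMSO control.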